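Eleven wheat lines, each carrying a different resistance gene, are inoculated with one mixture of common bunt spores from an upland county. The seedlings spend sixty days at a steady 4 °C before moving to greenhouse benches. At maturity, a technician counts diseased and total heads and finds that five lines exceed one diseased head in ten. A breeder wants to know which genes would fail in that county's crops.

Incidence, I = 100 × bunted heads / total heads, arises from gene, inoculum and environment together. With inoculum fixed, I(indoors) = I(field) + d, where d is the environmental shift.

After prolonged chilling, d appears negligible for some genes and large for others, although evidence is limited. Neither checks nor a single correction can therefore supply it, and I(indoors) > 10 does not imply I(field) > 10.

Hence we must measure I(field) directly, using the same spores in replicated, autumn-sown plots for two seasons, which also reveals each d. Reject only genes repeatedly above 10% there. Meanwhile, all five failures remain unconfirmed.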